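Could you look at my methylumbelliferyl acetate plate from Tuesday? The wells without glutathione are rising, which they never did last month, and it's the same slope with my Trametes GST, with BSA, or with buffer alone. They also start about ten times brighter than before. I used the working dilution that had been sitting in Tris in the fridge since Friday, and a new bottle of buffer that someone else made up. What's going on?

Your working dilution has most likely hydrolysed in the Tris, and the free methylumbelliferone explains the bright start. Identical slopes rule out your GST, but the new rise also makes me suspect the buffer.

1. Make fresh substrate from a dry DMSO stock, diluting just before use. Store only frozen DMSO aliquots.
2. Check the new buffer's pH at assay temperature. Higher pH speeds hydrolysis and brightens the product, so remake it if it's off.
3. Read old and fresh substrate in both new and trusted buffer for ten minutes, without protein, at last month's gain. Whichever component the brightness or slope follows is responsible.

If all four are bright, replace the DMSO stock. If the background persists, use phosphate at pH 7. Rerun Tuesday's plate once the blank is quiet.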